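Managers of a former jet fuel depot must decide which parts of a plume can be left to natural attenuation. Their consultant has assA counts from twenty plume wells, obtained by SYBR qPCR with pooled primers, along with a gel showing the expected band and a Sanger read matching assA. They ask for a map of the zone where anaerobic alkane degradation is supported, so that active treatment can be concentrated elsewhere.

The boundary depends on what was counted, so begin with the signal.

1. SYBR responds to all double-stranded DNA. With broad primers, product consists of target T plus unrelated material U. For similar lengths, fluorescence is roughly proportional to T + U.

2. The standard curve converts that entire signal into apparent copies, A. Thus U can inflate A and put a well wrongly inside the zone. Extraction losses and missed variants act oppositely, so A is not a strict bound in either direction.

3. Neither existing check measures U. Similar lengths migrate together, and individually rare sequences vanish beneath the dominant Sanger trace.

4. Clean groundwater can also generate signal. Assay uncontaminated wells at the depot to obtain background, A₀.

5. Separating T from U requires individual reads. Deep-sequence high, low and background products, including wells that determine the boundary. Attach adapters to every primer, preserving the qPCR proportions.

6. Merge, quality-filter and cluster reads at about 97% identity. Search a general nucleotide database, initially requiring 70% identity and coverage against known assA. Read the annotations and build a tree with verified references and a pyruvate formate lyase outgroup. Label clusters target, off-target or unresolved.

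7. Fluorescence follows the amount of product, so count reads rather than clusters. Approximate T / (T + U) by f = target reads / total filtered reads, with and without unresolved reads as target.

8. Compare each well's fA with f₀A₀ from the clean wells. Purification and reamplification alter proportions, so this is only a sensitivity check. If f is low or the difference disappears, redesign primers around confirmed local sequences and retest before mapping.

9. Map wells that remain clearly above background as having enriched genetic potential. Measure alkylsuccinates to support actual degradation before recommending less treatment. Genes and metabolites do not always coincide, and the absence of either does not exclude degradation.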